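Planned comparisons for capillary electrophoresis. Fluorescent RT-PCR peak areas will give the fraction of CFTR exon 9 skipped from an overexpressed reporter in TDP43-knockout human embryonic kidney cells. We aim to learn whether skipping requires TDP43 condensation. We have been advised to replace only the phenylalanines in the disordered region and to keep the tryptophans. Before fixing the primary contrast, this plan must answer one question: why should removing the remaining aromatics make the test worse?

It makes the test worse because the two tryptophans flanking the conserved helix contribute to reporter splicing separately from enabling droplets. Replacing just that pair with serine impairs skipping much more than replacing the phenylalanines, although droplets still form. This explains at least part of why the all-aromatic mutant performs almost as poorly as a C-terminal deletion. How the tryptophans act is unknown. They could sustain assemblies on RNA too small to see, so our conclusion will concern bulk condensation only.

Skipping will be calculated as the skipped peak area divided by the sum of the skipped and included areas. We will compare full-length wild type, the phenylalanine-to-serine mutant and the deletion at matched expression. The phenylalanine mutant forms no visible condensates, and we expect only a small reporter deficit.

Because reporter defects can overstate endogenous ones, we will also run ATG4B and GPSM2 products from stable lines with 2–4 µM nuclear TDP43, expecting roughly wild-type skipping. The primary contrast will be the phenylalanine mutant against wild type, with the deletion marking lost function.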